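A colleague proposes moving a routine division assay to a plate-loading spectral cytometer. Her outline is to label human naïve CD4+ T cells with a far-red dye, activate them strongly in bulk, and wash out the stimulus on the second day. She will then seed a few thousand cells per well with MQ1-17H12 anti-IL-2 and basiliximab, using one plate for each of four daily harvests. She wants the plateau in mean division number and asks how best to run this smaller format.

The main change I recommend is to add 31.6 U/mL recombinant human IL-2 to the antibody mix. Blockade costs survival whichever instrument reads the plate, and these small wells could leave too few events just where you need to see the plateau. Supplying a cytokine while blocking it may look self-defeating, but with this antibody pair it retains more naïve cells without detectably prolonging division.

Fix activation at 42 hours, using one anti-CD3/CD28 bead per cell and 100 U/mL IL-2. After bead removal and two washes, use MQ1-17H12 at 5 µg/mL and basiliximab at 1 µg/mL. Reserve blockers-only and plain-medium wells on every plate, pooling replicates if needed to read the late peaks.

Add counting beads at harvest and export absolute live counts by generation. Dividing generation i by 2^i gives C_i, from which you get the survival measure ΣC_i and the mean division number Σ(i × C_i)/ΣC_i.

Expect better late survival than with blockers alone and an equal mean. Should the mean rise, first try reducing the IL-2. Once the means agree, make the supplemented mix your plate standard.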